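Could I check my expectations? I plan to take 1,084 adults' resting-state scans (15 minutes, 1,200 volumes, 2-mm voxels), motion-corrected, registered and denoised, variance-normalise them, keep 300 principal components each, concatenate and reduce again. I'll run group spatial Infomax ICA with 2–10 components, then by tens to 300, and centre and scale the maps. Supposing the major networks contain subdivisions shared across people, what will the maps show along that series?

Your cohort supplies about 1.3 million volumes, so shared spatial structure should be well represented in the reduced data. The question is whether everything ICA extracts from that space will be a subdivision.

I would worry about overfitting at the top of the series. In spatial ICA the samples are voxels, and adding people does not add voxels. At 300 components you are fitting 90,000 unmixing weights to roughly 200,000 brain voxels, which are spatially correlated and so amount to fewer independent samples. Infomax favours sparse, heavy-tailed maps, and with that freedom it can concentrate weight on a few voxels. Scaling each map then makes such a spike look striking, however little variance it explains. Your large cohort and PCA reduction should prevent this from dominating, but a few such maps are enough to mislead if read as very fine networks.

Residual nuisance signal matters too. Vascular, ventricular and white-matter fluctuations occupy similar places across people, so they survive pooling and acquire their own components as the order rises.

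I would expect broad combinations of networks at 2–10 components, the familiar networks around 20–30, and their regional, lateralised and subcortical subdivisions through roughly 100–200, without perfect nesting. Towards 200–300, expect many real focal parcels alongside more nuisance maps and probably a minority of tiny, intense spots on an almost empty background. Those thresholds are rough, but you should not read the whole series as progressively finer anatomy. For each map, record the peak weight, largest cluster size, weight outside that cluster and grey-matter overlap. Treat extreme peaks in tiny clusters as suspect, and accept them as subdivisions only if they fit the anatomy and recur in independent halves of the cohort.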